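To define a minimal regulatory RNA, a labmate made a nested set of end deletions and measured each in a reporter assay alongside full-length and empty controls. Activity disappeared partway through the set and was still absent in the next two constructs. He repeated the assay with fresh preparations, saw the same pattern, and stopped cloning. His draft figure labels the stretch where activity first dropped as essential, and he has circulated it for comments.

The label is premature, because the series may have stopped partway through a dispensable structure. The leftover portion could interfere with the functional core in all three inactive constructs. Fresh preparations would carry the same defect.

He should predict or probe the fold and then delete the affected domain completely, with several endpoints spaced 5–10 nt apart just beyond its inner edge. Simply moving cuts into unpaired regions is insufficient, since those can fail too. If the fold is uncertain, he can continue inward at 20–25 nt intervals.

Each construct should be scored as (construct − empty)/(full length − empty), against a cutoff reflecting control noise. The figure should mark the shortest reproducibly active construct, ideally supported by its neighbors, regardless of failures among longer ones. He can stop cloning when deeper deletions, including the next whole domain, remain inactive.

Support for this kind of recovery is limited, and seeing it would not prove misfolding. If his added constructs all fail, he can keep his present boundary.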